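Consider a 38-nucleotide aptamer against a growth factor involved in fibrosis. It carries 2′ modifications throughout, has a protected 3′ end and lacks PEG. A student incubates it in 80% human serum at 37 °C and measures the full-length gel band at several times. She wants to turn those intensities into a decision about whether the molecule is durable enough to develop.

Each cut removes a molecule from the full-length band. With unsaturated nucleases of steady activity, the intact fraction follows df/dt = −kf. Hence f = exp(−kt), and the half-life is 0.693/k.

Now approximate k as a × s, where a is the serum's activity and s is the aptamer's susceptibility. Only s belongs to the molecule. Since a can vary beyond tenfold among human sera, the choice of serum can determine whether any fixed cutoff is met.

A reference in the same serum shares a, which cancels:

Candidate half-life / reference half-life ≈ s(reference) / s(candidate).

Choosing a clinically validated reference, such as unPEGylated pegaptanib, makes a ratio of 1 meaningful. Cancellation is imperfect because nuclease mixtures differ, so she should report separate ratios for at least three unheated sera. Large a demands samples within minutes, while small a demands sampling through 24 hours. If neither molecule decays, she needs harsher serum.

A ratio of at least 1 in reactive serum, with adequate lifetime in ordinary sera, supports development. This criterion is unvalidated, so borderline ratios need replication.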